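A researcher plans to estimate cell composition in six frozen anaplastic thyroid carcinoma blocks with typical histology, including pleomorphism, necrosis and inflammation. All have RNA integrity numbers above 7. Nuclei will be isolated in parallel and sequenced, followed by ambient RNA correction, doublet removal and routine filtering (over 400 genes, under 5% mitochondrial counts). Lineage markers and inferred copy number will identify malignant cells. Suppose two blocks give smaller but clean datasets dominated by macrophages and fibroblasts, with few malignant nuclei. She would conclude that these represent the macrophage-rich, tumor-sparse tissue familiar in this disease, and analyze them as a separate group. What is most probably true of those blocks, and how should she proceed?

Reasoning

Could these blocks really be tumor-sparse? Yes. Anaplastic thyroid carcinoma often contains abundant macrophages. But the two datasets are also smaller, so I wonder what was lost.

Was the RNA degraded? Integrity numbers above 7 make wholesale decay unlikely, though they describe bulk tissue before isolation. Were malignant cells mislabeled as fibroblasts? They can lose thyroid markers and look mesenchymal, but inferred copy number should catch most of them.

What does the tissue do during isolation? Necrotic areas release sticky DNA and debris, and inflammatory cells release enzymes. Large, irregular tumor nuclei may rupture, adding more DNA that traps other nuclei in clumps. Strainers then remove clumps and giant nuclei. Smaller macrophage and fibroblast nuclei may pass more easily. Parallel processing doesn't equalize this, because each block makes its own lysate.

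Could filtering add to the loss? It could. Tumor nuclei with attached cytoplasm may exceed 5% mitochondrial counts, damaged ones may fall below 400 genes, and polyploid ones may be called doublets. What remains would look clean. Copy number analysis cannot find nuclei that never reached it.

So which reading do I favor? With typical histology and reduced yield, I think selective loss of malignant nuclei is more probable than true scarcity. I hold that with moderate confidence, since the sequencing alone cannot separate the two.

She should not form a separate group yet. First, she should have a pathologist estimate the viable tumor fraction on adjacent sections from all six blocks, helped by a macrophage stain. Second, she should check the discarded barcodes for aneuploid profiles. If the sections are rich in tumor, she should treat those two datasets as biased recoveries and take composition from the tissue. Only sections that are also tumor-sparse would justify her grouping.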